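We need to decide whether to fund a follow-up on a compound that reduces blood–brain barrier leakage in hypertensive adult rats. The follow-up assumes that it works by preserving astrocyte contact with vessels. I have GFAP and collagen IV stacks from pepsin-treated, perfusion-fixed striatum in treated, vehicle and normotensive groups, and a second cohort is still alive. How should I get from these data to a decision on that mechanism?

Most people would threshold collagen IV, measure adjacent GFAP, and compare groups. But in rat tissue prepared like yours, densely wrapped segments often have little collagen IV signal, even in healthy animals. Those segments drop out, pulling coverage down. If your compound preserves dense wrapping, the analysis could hide the very effect you want to test. Lowering thresholds cannot recover long unstained stretches.

Base the decision on the second cohort.

1. Establish an independent vessel label in spare rats first. Check that it withstands processing, passes through dense GFAP sleeves, and gives GFAP staining like that after ordinary fixation. I would try a cold-perfused fluorescent dextran–acrylamide cast. Tomato lectin can label only about three-fifths of vessel area, and fluorescent gelatin can depress GFAP-positive area. This guidance rests on thin evidence from mice, so your validation is essential.

2. Segment vessels from that channel only. Borrowing GFAP to complete them would let your outcome shape its own denominator.

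3. In pilot animals from all three groups, ask whether GFAP-rich segments are more often collagen-negative than GFAP-poor ones of similar depth and caliber.

4. Derive a contact distance from the gap between the label and plainly apposed processes, and use it throughout.

5. For each rat, divide the surface within that distance of GFAP by total vessel surface and multiply by 100.

6. Recalculate using collagen-positive segments. The size of the bias is unknown, and this indicates how misleading your existing stacks might be.

Higher coverage in treated than vehicle rats would support the follow-up, though it would not prove causation. Before abandoning it over similar coverage, examine endfeet by electron microscopy and blot isolated vessels for GFAP, remembering that blots may also reflect expression and attachment.

Meanwhile, label first-cohort results as coverage of collagen-positive segments. Note the gaps in legends, but do not offer them as basement membrane damage explaining the leakage.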